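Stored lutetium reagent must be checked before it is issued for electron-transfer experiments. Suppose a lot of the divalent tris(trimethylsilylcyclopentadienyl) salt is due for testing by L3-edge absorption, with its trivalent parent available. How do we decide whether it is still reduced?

1. Scan the lot, its parent and a 1:1 blend against one foil, under vacuum at 8–100 K, with the beam unfocused to limit damage.
2. Compare identically processed second derivatives. Lutetium's extra 5d electron lowers the peak only about 2 eV, so sound stock looks oxidized.
3. Locate the parent's minimum 2–3 eV below the peak. Reduction removes it.
4. Since some Lu(III) could go unnoticed, compare UV-vis before and after scanning, then check that air raises the peak.

Issue the lot as mainly divalent if the minimum is absent and both checks pass.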